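Particles about thirty micrometres across can fill a cellulose solution that still pours. They form when chemists try to graft a polymer onto the cellulose with a crosslinker present. Add water, and the cellulose solidifies around them. No washing removes them, and the infrared spectrum counts them all as grafted polymer.

Now take seaweed. You add calcium to a mild extract, weigh what falls out, and call it alginate, the gelling polysaccharide. But calcium brings down other substances too, and alginate may be a small part of the pellet. In both cases, a processing step delivers extra material to a measurement that cannot tell it from the target.

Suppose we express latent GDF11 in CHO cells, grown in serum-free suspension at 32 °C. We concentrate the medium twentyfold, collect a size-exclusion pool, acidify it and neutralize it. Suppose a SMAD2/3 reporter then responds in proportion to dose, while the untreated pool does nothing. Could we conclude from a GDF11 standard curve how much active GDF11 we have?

Once again we are treating a mixture and naming the total after one ingredient, so anything else the treatment brings into view gets added in. Acid is our water or calcium, and the reporter, which also answers to TGFβ and activins, is our spectrometer or balance. A latent host factor would pass every test I described, and we would overestimate GDF11. HEK293T medium can show such background, from an unidentified source. For CHO medium it is a suspicion to test.

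Unlike the cellulose chemists, we can separate the contributions right in the well. Run non-saturating dilutions with and without 100 nM GASP1, which blocks GDF11 and GDF8. Turn each response into a concentration and report only the difference. Purify and acidify empty-vector medium identically; its activity should match what GASP1 leaves. Finally, skip the acid and look for GASP1-sensitive signal on reporter cells expressing TLL2, a protease that activates this ligand.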